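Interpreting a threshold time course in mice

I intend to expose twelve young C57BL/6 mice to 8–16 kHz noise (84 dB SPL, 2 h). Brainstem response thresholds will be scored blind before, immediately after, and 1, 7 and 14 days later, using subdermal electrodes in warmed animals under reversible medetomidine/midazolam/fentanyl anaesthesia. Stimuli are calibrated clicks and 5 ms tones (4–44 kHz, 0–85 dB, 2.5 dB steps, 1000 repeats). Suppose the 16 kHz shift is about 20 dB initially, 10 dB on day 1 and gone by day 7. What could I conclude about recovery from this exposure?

A 20 dB shift spans eight of your measurement steps, and even 10 dB spans four. With twelve mice, each compared with its own baseline and scored blind, both should be readily resolved. Warming and using the same anaesthetic at each session make changes in recording conditions an unlikely explanation. The time course also fits a moderate exposure, with the greatest loss immediately afterwards and substantial recovery overnight. Because you have no measurements between days 1 and 7, you cannot say when in that interval recovery finished.

The main question is whether a normal threshold could conceal lasting injury. Threshold depends largely on outer hair cell function and the most sensitive auditory nerve fibres, so it can recover despite some loss of inner hair cell synapses. That is mainly a concern after stronger exposures, roughly 100 dB for two hours in this band, which carries about forty times your sound energy. Substantial synapse loss is therefore unlikely here, although claiming that synapses were intact would require counting them. Neither possibility changes what your thresholds say about sensitivity.

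You could conclude that this exposure produced a temporary threshold shift at 16 kHz, which fell from about 20 dB to 10 dB within a day and resolved by day 7. If day 14 also matches baseline, that recovery was sustained, with no detectable permanent threshold shift at this frequency.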